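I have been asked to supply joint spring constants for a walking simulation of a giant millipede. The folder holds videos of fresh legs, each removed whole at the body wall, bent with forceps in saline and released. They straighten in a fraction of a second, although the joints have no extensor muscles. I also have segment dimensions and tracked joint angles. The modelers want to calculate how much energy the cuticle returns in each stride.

Before fitting springs, I need to know that the cuticle is doing this work. These legs still have the coxa, the basal segment, and a narrow one can retain hemolymph. Bending would pressurize that fluid and drive the recoil, so my fit could greatly overstate cuticular energy return.

I will request freshly killed, relaxed material in buffered saline, inspect the coxal opening, and film comparable bends before and after removing the coxa. If a fraction of a second becomes several seconds, internal pressure is the likely driver. Next I will isolate a joint by cutting both neighboring segments at mid-length, leaving the ends open. Fast recoil there would justify a spring term, and I would cut the ventral membrane, sparing the dorsal hinge, to see whether it is the spring. If the open joint stays bent, the model probably needs a fluid term.

This check is qualitative and rests on few animals, and time ratios cannot apportion force. The constants require torque measurements across angles at controlled pressures. Today I can report only passive extension independent of trunk pressure, probably from local hydraulics.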